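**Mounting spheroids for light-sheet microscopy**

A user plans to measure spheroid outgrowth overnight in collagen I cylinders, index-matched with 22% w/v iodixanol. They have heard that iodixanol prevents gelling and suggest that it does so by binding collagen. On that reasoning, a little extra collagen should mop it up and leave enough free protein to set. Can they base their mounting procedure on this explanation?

1. Do not design around binding. Iodixanol likely blocks fibril assembly, but weak binding is only one possible reason, as is disruption of water-mediated hydrogen bonds. Neither establishes that extra collagen would help.
2. Plan around the known effect. Just 3% prevents cell-free bovine collagen I, at 4 mg/mL in neutral PBS, from setting in half an hour at 37°C. Assume your cylinders are vulnerable too.
3. Form the network first. Neutralize on ice at 1x salt, add spheroids without iodixanol, and warm thin cylinders at 37°C for 30–60 minutes, until solid.
4. Try bathing a spare in isotonic 22% iodixanol medium, adjusted by refractometry to 1.37–1.375. Change it two or three times, allowing an estimated hour at 1 mm thickness. Fill the chamber likewise to maintain the match.
5. Compare it with an untreated cylinder by tilting throughout an overnight period, since soaking might affect fibrils. Then check viability and spreading.
6. Save covalent crosslinking for mounts that must set in iodixanol, because that recipe yields mostly gelatin. Adopt the soaked cylinders once the spare passes.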